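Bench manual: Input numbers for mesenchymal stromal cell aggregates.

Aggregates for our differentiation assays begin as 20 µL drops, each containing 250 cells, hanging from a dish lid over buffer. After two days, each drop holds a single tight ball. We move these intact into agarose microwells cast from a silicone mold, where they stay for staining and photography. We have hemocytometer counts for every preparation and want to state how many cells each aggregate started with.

The delivered count is the appropriate figure. Molded agarose causes trouble when loose cells must settle past walls roughened by mold removal, where many can lodge for days. These cells aggregate in hanging drops and meet the agarose only as a finished ball, so the walls cannot have reduced the starting number.

1. Prepare a single-cell suspension at 12,500 viable cells per mL, because this supplies 250 cells in 20 µL.
2. Mix gently throughout dispensing, since settling would make early and late drops differ.
3. Count about ten test drops. Delivery is the main uncertainty here, and these counts give its mean and spread.
4. Confirm at transfer that each drop contains one aggregate, and discard any that break, because fragments no longer represent the full input.
5. Record the mean delivered count as the starting number, with its standard deviation, the number of drops counted and the setup time, so that preparations can be compared.

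Continue with staining as usual. No survey of the microwell walls is needed.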